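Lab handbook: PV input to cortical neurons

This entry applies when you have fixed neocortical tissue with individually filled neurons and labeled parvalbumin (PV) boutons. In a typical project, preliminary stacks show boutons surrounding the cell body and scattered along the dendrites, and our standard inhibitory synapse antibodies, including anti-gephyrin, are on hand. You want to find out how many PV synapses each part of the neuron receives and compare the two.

1. **Add antibodies against GABA-A receptor α1 and either VGAT or synapsin.** This choice matters most. Gephyrin cannot be detected at something like a fifth to a third of PV synapses on somata, against roughly a tenth on dendrites. Making it compulsory lowers the soma-to-dendrite ratio by about a tenth to a quarter. Consider γ2 where receptor composition varies.

2. **Apply three conditions in 3D.** The PV bouton must touch the filled cell, contain the presynaptic protein, and appose a receptor punctum on that cell's membrane. Begin with a maximum gap of 0.15 µm between edges. Touch alone would include boutons that merely pass by or supply a neighbor.

3. **Choose size and brightness cutoffs from background, then vary them.** Severe cutoffs remove small synapses, and your conclusion should hold over a sensible range.

4. **Annotate gephyrin only after scoring.** Its absence must never disqualify a contact. An unlabeled site may simply hold very little, and the stain does not tell you how that synapse functions.

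5. **Rescore with the receptor channel displaced.** The remaining matches estimate false positives for each compartment.

6. **Measure misses on soma and dendrites separately.** Identify a subset of synapses without using the postsynaptic stain, ideally by electron microscopy, and find the fraction your rule detects. The receptor criterion needs validating on your microscope, and pooling compartments would hide unequal losses.

7. **Correct each compartment with its own rate.** Subtract false positives from the count, then divide by the detection fraction. Do not substitute the rough figures in step 1, because the supporting evidence is sparse and cells vary considerably.

8. **List both total and receptor-confirmed contacts by cell and compartment.** Readers can then see whether the conclusion depends on labeling. Repeat the validation before extending this protocol to another input or brain region.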